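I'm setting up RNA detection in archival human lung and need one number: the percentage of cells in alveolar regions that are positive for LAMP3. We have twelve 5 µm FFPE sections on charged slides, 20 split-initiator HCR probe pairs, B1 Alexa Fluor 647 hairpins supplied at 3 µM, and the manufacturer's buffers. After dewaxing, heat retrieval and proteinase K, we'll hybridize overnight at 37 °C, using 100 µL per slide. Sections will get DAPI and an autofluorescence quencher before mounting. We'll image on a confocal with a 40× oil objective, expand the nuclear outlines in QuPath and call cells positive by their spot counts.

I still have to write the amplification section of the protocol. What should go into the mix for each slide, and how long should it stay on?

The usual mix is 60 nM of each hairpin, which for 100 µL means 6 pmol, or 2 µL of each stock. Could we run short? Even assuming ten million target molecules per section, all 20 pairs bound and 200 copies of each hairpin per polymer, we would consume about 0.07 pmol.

On those assumptions we are supplying roughly ninety times what we need, so what does the surplus do? It sits on the section throughout amplification, and any that sticks or polymerises without a probe could be counted as RNA. We want an overnight incubation to lift spots above the autofluorescence of archival lung, which gives it plenty of opportunity. A tenth as much would still cover our estimated consumption about ninefold.

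That sum concerns supply, and cannot predict either growth rate or background. It took an experiment to find that, in such sections, about 6 nM overnight still yields countable spots, with less nonspecific amplification than 60 nM. It has not been widely tested, so we should confirm it in our tissue.

Each slide will get 100 µL of amplification buffer containing 0.2 µL of each hairpin stock, prepared as a master mix so that we can pipette it accurately. We'll heat h1 and h2 separately at 95 °C for 90 seconds, cool them for 30 minutes in the dark, then mix and apply for 12 to 16 hours at room temperature in a dark, humid chamber. We'll begin with 6 and 20 nM on neighbouring sections, with a no-probe control for each, and move up only if 6 nM misses evident type II cells.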